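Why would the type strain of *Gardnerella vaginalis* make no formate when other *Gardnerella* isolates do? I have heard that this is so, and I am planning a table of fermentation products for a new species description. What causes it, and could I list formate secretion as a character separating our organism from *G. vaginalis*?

The probable cause is a reported premature stop codon in ATCC 14018's gene for pyruvate formate-lyase, the formate-forming enzyme, though a different fault in that pathway has not been excluded. The phenotype is clear regardless: ATCC 14018 secretes no detectable formate, while *G. vaginalis* UPII 315-A secretes it.

Grow your isolates beside both in triplicate (anaerobically, 37°C, 48 h) and subtract medium blanks, accepting negatives only with good growth and a positive UPII 315-A control. Enter *G. vaginalis* as "varies by strain" and leave formate out of your distinguishing characters.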